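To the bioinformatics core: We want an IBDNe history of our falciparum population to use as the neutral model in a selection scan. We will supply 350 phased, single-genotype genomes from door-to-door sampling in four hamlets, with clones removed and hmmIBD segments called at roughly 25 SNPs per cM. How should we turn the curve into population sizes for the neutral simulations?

Reply: Missed short segments are the customary concern, but hmmIBD copes well with haploid genomes at your density. We would look instead at sampling among neighbours, which can gather whole families. Their extensive sharing can warp a fitted history at dates long before they lived, and any model built on it inherits the error.

Your hamlets may yield sibling parasites. Copying every turn of the curve could then put a fictitious bottleneck into your null and miscalibrate the scan.

Specifically, segments from ancestors less than 1.5 generations back can help create a dip around generation 20, however good the caller. Deleting them greatly reduces it in simulations, but labs report mixed results, so test your own design: simulate a smooth history and fit it with and without those segments.

Your real segments can't be dated that way. Divide each pair's total IBD by the map length, and prune at several thresholds reaching the sibling range of 0.25–0.5. Calibrate this unvalidated substitute in the simulation, since overpruning can inflate recent sizes. Stay at 2 cM, as a 4 cM cutoff keeps the siblings' segments and worsens older estimates. Then build your null from the broad trend, including a bottleneck only if independent evidence supports one.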